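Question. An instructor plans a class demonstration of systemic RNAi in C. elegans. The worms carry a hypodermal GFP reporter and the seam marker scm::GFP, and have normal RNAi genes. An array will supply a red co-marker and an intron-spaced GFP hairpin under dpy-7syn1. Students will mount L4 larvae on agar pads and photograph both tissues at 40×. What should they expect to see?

Model answer. The demonstration relies on a local source to display a property of the whole organism. However, a capacity for long-range signalling doesn't mean that every source affects even its nearest neighbour. Predictions based on that capacity alone can greatly overstate the response.

Here the hypodermis is the source and the seam is the intended recipient. Students told to expect darkness in both might take a glowing seam as evidence that the strain lacks systemic RNAi.

They should expect strong hypodermal silencing, varying among carriers, and a bright seam. This design, apparently with dpy-7syn1, can leave seam GFP visibly undiminished despite intact transport. That is an observation with no known explanation, and slight knockdown isn't excluded. Other laboratories see spread from neurons and pharynx, so the instructor should check these lines before class.

The trial should retain dpy-7syn1, since weak activity of the native promoter in dividing seam cells could mimic spread. Set a separate exposure for each tissue on non-red siblings, apply it unchanged to red animals, and score each signal as absent, reduced or unchanged.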